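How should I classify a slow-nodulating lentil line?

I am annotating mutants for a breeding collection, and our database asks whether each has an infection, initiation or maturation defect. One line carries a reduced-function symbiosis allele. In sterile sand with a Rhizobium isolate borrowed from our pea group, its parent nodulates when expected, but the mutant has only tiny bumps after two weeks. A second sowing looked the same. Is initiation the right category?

Those bumps are the joint product of a lentil genotype and one bacterial isolate. A borrowed isolate may nodulate the parent promptly yet be a poor enough match to magnify a weak mutant's early difficulties. With a better match, the main defect might turn out to be maturation, which resowing with the same culture would never reveal.

Leave the category open and find a highly compatible strain. Grow the parent with several lentil inoculants under low nitrogen and pick the one yielding the heaviest dried shoots. Apply that strain and your present isolate separately to both lines, at the same cell density. Examine early infection threads, then count primordia, white nodules and pink nodules at three dates spanning the parent's development. Test for a line-by-strain interaction, and follow up with acetylene reduction and sections of pink nodules.

Choose initiation if that defect holds with both strains. Otherwise, annotate it as strain-dependent and list what persists. This caution rests on limited Medicago evidence, so the comparison is how you learn whether it applies to lentil.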